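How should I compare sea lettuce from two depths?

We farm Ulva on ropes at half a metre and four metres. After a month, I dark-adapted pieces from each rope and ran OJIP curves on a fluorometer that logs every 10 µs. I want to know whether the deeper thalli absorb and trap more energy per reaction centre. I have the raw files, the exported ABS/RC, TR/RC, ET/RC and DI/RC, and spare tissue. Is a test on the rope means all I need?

Your two depths are also two growth light levels, and growth light can change photosystem II connectivity. In connected units, excitation reaching a closed centre can move to an open one, which holds down the early fluorescence rise. The exported fluxes assume this never happens, so they run lowest relative to the truth in the better-connected group. That alone can produce a depth effect or turn one around.

Before averaging, process each curve as follows.

1. Read F50, F100 and F300 at 50, 100 and 300 µs, FJ at 2 ms, and the peak Fm. Keep F50 as the origin, since the constants depend on it.

2. Find φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50).

3. Compute the ordinary fluxes as TR/RC = M0/VJ, ABS/RC = (TR/RC)/φ, ET/RC = (TR/RC)(1 − VJ) and DI/RC = ABS/RC − TR/RC.

4. Work out the actual rise at 100 µs, W = (F100 − F50)/(FJ − F50), and the rise predicted without sharing, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).

5. Get the curvature, C = (WE − W)/[VJ × W × (1 − WE)], and the connectivity, p = C/(C + VJ).

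6. Multiply all four fluxes by that curve's own 1 + C. This is the essential step, and a single pooled factor would leave the bias between depths intact.

7. Take rope means, then test p and both sets of fluxes. Report them side by side.

A sigmoidal start gives W below WE and p between zero and one. Look closely at negative or extreme values, because a little noise at 50–100 µs moves C a long way.

If C is alike at both depths, your comparison will barely change. If a difference disappears or flips, say that it depends on the connectivity model. Support for this correction is thin and comes from land plants, and the meaning of the curvature is disputed. Treat the values as estimates, and see which version agrees with chlorophyll in your spare tissue and, if you can measure it, carbon fixed per absorbed photon.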